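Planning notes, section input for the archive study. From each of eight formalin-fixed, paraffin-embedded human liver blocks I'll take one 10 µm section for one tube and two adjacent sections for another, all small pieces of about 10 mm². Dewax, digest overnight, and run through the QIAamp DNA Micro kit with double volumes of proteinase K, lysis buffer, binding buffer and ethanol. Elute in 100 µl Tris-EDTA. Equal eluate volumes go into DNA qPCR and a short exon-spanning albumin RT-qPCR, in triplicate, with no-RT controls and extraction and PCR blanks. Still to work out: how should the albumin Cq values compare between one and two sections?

Let's start with what the kit was built for, which is recovering DNA from small samples. It relies on proteinase K freeing nucleic acid, and on chaotropic salt and ethanol driving it onto silica. Could we lose the RNA? That chemistry binds RNA too, and we have no RNase step. Fixation and digestion largely disable tissue ribonucleases. Our RNA will be fragmented and recovery may be imperfect, but albumin is extremely abundant in liver and our amplicon is short. Losses would have to be enormous to erase the signal, and a similar fractional loss in both tubes preserves their ratio.

The method also assumes that we stay within its digestion and binding capacity. Each section is 10 mm² by 0.01 mm, or roughly 0.1 mg of tissue. Two are far below the kit's milligram-scale capacity, so with dewaxing, overnight digestion and proportionally doubled reagents, saturation or substantial inhibition is unlikely.

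We should therefore expect albumin to be detectable, with two sections giving a Cq about one cycle lower than one section from the same block. Twice the RNA enters the same 100 µl, and at 90–100% efficiency that means a shift of 1.0–1.1 cycles. Individual pairs will scatter, and fixation and age may shift absolute values by several cycles between blocks, so we compare within blocks. The DNA qPCR should show a similar shift, while the albumin no-RT controls and blanks should stay negative.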